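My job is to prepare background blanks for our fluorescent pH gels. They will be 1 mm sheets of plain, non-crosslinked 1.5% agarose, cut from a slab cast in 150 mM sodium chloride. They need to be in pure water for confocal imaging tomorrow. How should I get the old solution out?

I'm clearing a small solute from a polymer network, and that can be far slower than diffusion predicts if the network holds on to it. In labeled agarose, free dye lingers through weeks of water washing, probably for that reason, and passes for bound label. That material needs dissolving in DMSO, precipitating with acetone and soaking in acetone overnight, followed by a check that photobleached spots in the recast gel stay dark.

But there has to be something for the gel to retain. These blanks have never met dye, and sodium chloride moves through agarose almost as freely as through water, crossing a millimetre in minutes.

Ordinary washing will do. I'll rock the sheets in about a hundred volumes of water, change it three times at hourly intervals and leave them covered until imaging.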